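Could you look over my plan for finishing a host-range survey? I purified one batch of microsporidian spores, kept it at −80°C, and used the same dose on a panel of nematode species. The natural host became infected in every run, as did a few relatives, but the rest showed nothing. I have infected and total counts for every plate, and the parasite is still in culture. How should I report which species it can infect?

Keep your positives, but repeat the negatives with spores used straight after purification. A frozen preparation can lose its ability to infect a barely susceptible species and still infect the natural host, so your controls do not settle the question.

1. Arrange for larvae from at least two strains of each negative species to be ready together.
2. Purify, filter, count, and plate the spores on that day. Do not freeze them, as no safe storage period is known.
3. Dose all species equally, adding a higher dose, the natural host, and plates without spores.
4. Look for meronts and spores after about 72 hours at 23°C, and revisit negatives at 120 hours. Aim for three rounds with separate preparations.

Describe species infected only by fresh spores as weakly susceptible. For the remainder, write "no infection detected" and give the conditions, spore history, and counts.

There is little evidence on how general this loss is. You can measure it by freezing part of a fresh preparation and retesting your least susceptible host at the same dose.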